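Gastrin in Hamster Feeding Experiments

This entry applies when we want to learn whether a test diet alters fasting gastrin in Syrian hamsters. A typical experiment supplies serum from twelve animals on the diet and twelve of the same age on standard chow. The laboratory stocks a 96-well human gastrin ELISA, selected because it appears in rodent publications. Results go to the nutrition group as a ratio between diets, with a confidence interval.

1. Secure sera from four high-gastrin hamsters and four matched normals first. Approved, sustained, strong proton pump inhibition with verified acid suppression is suitable. This step matters most, because a published human kit can overlook established hypergastrinaemia in mice. That evidence is slight, and hamsters need their own check.
2. Fast equally, separate blood cold and freeze spare aliquots at −80 °C, so that retesting is possible.
3. Allow 48 wells for study duplicates, 16 for standards and blanks, 16 for control animals, and 16 for spikes and dilutions. The last group checks serum interference but cannot prove recognition of hamster gastrin.
4. Dilute high serum down to normal concentrations, because dietary effects may be small.
5. Compute exp(mean ln treated − mean ln normal) for the controls, with log-scale Welch limits. Without clear separation near the expected size, reject the run and move to a radioimmunoassay shown to detect raised hamster gastrin, however good the curve looks.
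6. Compare diets likewise only after the controls pass, since an unresponsive assay also yields a ratio near one.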